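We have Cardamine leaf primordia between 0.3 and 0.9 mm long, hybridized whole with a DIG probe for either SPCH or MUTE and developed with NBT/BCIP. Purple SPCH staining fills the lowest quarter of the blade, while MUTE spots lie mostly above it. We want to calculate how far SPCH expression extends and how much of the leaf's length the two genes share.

Start from what makes a cell visible: its signal must exceed a detection threshold. Crowded basal cells produce an obvious purple field, whereas a lone expressing cell may leave too little precipitate to notice.

Give each cell a position x = distance from base / primordium length. The measured boundary is the largest x detected, so overlooking cells can only lower it or leave it unchanged. Now write:

Overlap = max(0, smaller distal limit − larger proximal limit).

Missing distal SPCH cells therefore shrinks both the domain and its overlap with MUTE. Averaging more purple leaves cannot recover them, so detection itself must improve.

Hybridize fresh primordia, still with one DIG probe each. Quench peroxidase, block, and apply mouse anti-DIG, peroxidase-conjugated anti-mouse and Alexa Fluor 488 tyramide, washing between reagents. Clear for two days in ClearSee with 1% Calcofluor White. Take confocal stacks along the entire blade, locate cells containing clustered dots absent from sense controls, and recompute the limits.

Evidence for this loss is narrow and supplies no correction factor, so compare both stains in your own material.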